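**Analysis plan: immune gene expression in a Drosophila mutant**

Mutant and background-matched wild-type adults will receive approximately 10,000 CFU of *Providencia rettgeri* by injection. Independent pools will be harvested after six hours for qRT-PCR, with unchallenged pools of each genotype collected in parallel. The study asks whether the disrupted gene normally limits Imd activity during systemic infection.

**Primary outcome.** The conclusion will rest on *Attacin D* (*AttD*), which depends solely on Imd in this infection and can exceed the wild-type response. Diptericin will only confirm induction. It can look entirely normal when a negative regulator is absent, so its agreement is not required.

**Calculation.** We will compare reference-normalized Ct values between genotypes and present 2^(−ΔΔCt), using infected wild type as the calibrator.

**Secondary outcome.** *Defensin* receives both Toll and Imd input here, which can obscure regulators confined to Relish-only transcription. An increase in *AttD* alone will suggest that selectivity. Increases in both will be consistent with general pathway restraint.

**Validation.** Because findings across laboratories are inconsistent, we will infect *pirk* mutants alongside. If their *AttD* does not exceed wild type, we will consider a negative result uninformative and try a lower dose or another transcript. Positive findings will require genetic rescue.

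**Amendments.** Pathway dependence varies by stimulus. For any replacement challenge, we will select transcripts whose induction is lost in *Relish* mutants but retained in *spätzle* mutants.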